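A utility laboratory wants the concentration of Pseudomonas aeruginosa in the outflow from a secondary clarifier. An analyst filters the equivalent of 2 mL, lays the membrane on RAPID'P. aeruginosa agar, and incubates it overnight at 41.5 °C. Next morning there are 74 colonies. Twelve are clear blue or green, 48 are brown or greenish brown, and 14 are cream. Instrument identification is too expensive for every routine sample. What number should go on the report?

The 48 brownish colonies are what an experienced analyst would look at first. In effluent, most P. aeruginosa have a brown tinge, and purely blue or green colonies are mostly something else. The method follows from the two ways a count goes wrong.

Suppose the membrane holds N true colonies. A colour rule captures a fraction s of them and admits F others, so the presumptive count is P = sN + F.

First, s must be large. Accepting only blue and green misses the great majority, and no later confirmation recovers colonies that were never picked. Accept blue, green, brown and their mixtures, giving P = 60.

Second, F must be small. These colonies grew on a membrane among neighbours, and many non-target organisms that manage this cannot grow on the agar itself. The filter may impede selective agents, or neighbours may supply nutrients, though neither explanation is established. If fractions a of true colonies and b of false ones regrow on direct contact, the survivors number R = asN + bF. Since a is nearly one and b is much smaller, R approaches sN.

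This gives the procedure.

1. Use membranes with 10–80 colonies after 21 ± 3 hours at 41.5 °C.
2. Restreak every presumptive colony directly on the same agar, up to eight per plate. Here that takes only eight plates.
3. Incubate identically and count streaks that regrow in a target colour as R.
4. Report 100R/V per 100 mL, where V is the millilitres of sample filtered.

Expect to lose about a quarter. If 45 remained, the result would be 2,250 per 100 mL.

Neither error vanishes entirely, and the supporting evidence is narrow. Check locally by identifying every colony on several membranes, keeping parallel streaks on non-selective agar so that failures can be named too.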